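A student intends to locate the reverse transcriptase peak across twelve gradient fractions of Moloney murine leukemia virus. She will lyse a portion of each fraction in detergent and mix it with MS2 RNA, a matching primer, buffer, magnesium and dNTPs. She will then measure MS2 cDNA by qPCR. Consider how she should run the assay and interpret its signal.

Run the usual mix alongside a dilution series of reverse transcriptase standard.

1. When would this virus need ribonucleotides too? Permeabilized particles copying their own genomes at 3.3 mM MgCl2 need them, for example 6.7 mM ATP alongside 40–80 µM inositol hexakisphosphate.

2. Does that apply to these fractions? It does not, because detergent releases the enzyme, which copies added MS2 RNA without ribonucleotides.

3. How should she identify the peak? She should keep her recipe, read activities within the standard curve's range, and choose the most active fraction.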